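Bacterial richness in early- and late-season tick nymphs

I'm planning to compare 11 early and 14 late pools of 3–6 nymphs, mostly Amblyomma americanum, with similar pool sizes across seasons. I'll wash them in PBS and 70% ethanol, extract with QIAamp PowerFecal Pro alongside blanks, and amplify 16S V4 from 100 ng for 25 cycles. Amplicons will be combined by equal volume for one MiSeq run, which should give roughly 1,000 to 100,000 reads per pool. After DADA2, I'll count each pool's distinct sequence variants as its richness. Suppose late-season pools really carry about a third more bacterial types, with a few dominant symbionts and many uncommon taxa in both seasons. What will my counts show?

A sequence variant is counted only if enough reads land on it, so observed richness depends on both the community and the sequencing depth. Here depth spans a hundredfold, and pooling amplicons by equal volume carries differences in PCR yield straight into read counts. A fixed 100 ng input does not equalise bacterial template, because most of that DNA is tick DNA.

Depth would matter little if every library were near saturation, but dominant symbionts make that unlikely. If they take 95% of reads, a 1,000-read pool leaves 50 reads for everything else, while a 100,000-read pool leaves 5,000. A taxon at 0.05% expects half a read in the first and 50 in the second, and DADA2 by default does not call singletons. Identical communities could therefore differ severalfold in counted richness, far more than the true 1.33-fold difference. With 11 and 14 pools, this scatter will not reliably average out, and any seasonal difference in bacterial load could make it systematic. Blanks identify contaminants but cannot reveal missed taxa.

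The raw counts will most likely track read depth, with the seasonal difference obscured, exaggerated or even reversed. They cannot be trusted to show a third more types in late pools. Amplicons should be quantified and pooled in equimolar amounts, with shallow libraries resequenced. Richness should then be plotted against depth and compared after rarefying to a common depth or coverage, excluding pools too shallow to be informative. Symbiont share also needs checking by season, since greater dominance hides rare taxa even at equal depth.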